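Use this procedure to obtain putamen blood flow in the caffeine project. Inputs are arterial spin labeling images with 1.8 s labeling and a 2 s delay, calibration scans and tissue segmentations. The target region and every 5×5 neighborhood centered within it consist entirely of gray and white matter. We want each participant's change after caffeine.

1. Check the neighborhoods' composition. Beside sulci or ventricles, labeled water in cerebrospinal fluid inflates gray matter estimates unless the fluid has its own regression term. These neighborhoods contain none, so the standard two-tissue correction is right.

2. Solve ΔM = pGM·mGM + pWM·mWM by least squares in each neighborhood, using gray and white fractions p. This removes dilution by adjacent white matter.

3. Convert the pure gray signal, mGM, to flow with the usual single-delay formula. Subtract baseline from the caffeine value to obtain each participant's response.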